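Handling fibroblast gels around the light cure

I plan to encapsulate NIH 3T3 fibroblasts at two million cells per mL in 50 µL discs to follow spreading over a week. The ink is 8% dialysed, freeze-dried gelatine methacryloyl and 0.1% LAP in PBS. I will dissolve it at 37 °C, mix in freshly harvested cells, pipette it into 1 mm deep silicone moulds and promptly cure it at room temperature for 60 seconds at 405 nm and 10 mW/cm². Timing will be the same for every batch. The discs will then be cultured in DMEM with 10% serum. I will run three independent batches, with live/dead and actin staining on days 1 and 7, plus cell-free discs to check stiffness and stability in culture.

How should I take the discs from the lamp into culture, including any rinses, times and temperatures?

When the lamp goes off, the radicals die away quickly, but most of the LAP will probably still be there, because it absorbs weakly at 405 nm and your dose is only 0.6 J/cm². The discs will also contain initiator fragments and some gelatine methacryloyl that never joined the network. Dialysis should already have removed the small methacrylation by-products, so those are little reason for extra washing.

The leftover LAP takes tens of minutes to diffuse out of a 1 mm gel, so quick rinses mostly clean the surface. Long PBS soaks would remove more, but would keep the cells without nutrients for longer. Medium extracts it just as well, and 1 mL dilutes the contents of a 50 µL disc about twentyfold. Since 3T3 cells generally tolerate brief exposure to 0.1% LAP, and an incubator is too dark to activate the remainder, I would expect little harm from it.

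Temperature matters mainly before the cure. Gelatine chains begin forming helices as they cool, and crosslinking captures some of that structure, which affects stiffness. Your prompt, fixed timing already deals with that in a reasonably steady room. After curing, warming melts the remaining physical associations and lets unattached chains leach into the medium. Some early swelling or softening is therefore normal, and your cell-free discs will show whether it settles. A cold rinse would only postpone it.

Any cells that escaped encapsulation, or later crawl off the surface, may grow on the well bottom. They should not confuse your result, since you are imaging cells in the gel and not measuring a signal from the whole well.

I am fairly confident that ordinary handling is all you need. Straight after curing, wet the discs with a little complete DMEM at 37 °C, ease them out with a sterile spatula and put each into 1 mL of warm complete medium in a 24-well plate. Aim to have them at 37 °C in the CO2 incubator within about five minutes. Replace the medium once after 30 to 60 minutes, which serves as the rinse, then on day 1 and every two days afterwards. Take the cell-free discs through the same steps.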